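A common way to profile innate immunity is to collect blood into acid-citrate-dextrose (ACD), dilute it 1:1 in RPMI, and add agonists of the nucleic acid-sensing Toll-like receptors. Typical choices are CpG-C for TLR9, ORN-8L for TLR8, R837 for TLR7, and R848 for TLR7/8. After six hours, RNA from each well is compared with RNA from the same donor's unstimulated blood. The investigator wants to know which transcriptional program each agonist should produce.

Most people would start from the receptor, or from isolated mononuclear cells (PBMCs), and predict interferon for CpG-C. But consider how the signal arises. An agonist must pass through the surrounding fluid, enter a cell, and reach an endosomal receptor. The RNA then sums the responses of all cells present. Ligand chemistry and sample matrix therefore enter the result alongside the receptor, and a prediction needs evidence that matches them, including anticoagulant and timing.

So sort by chemistry first. For the oligonucleotides CpG-C and ORN-8L, predict mainly IL-1/NF-κB genes here, with weak or absent interferon. For the small molecules R837 and R848, predict interferon signatures, plus inflammation from R848. Plasma may alter oligonucleotide behavior, but that explanation is unproven.

Because the programs can diverge, score them separately. For an inflammatory set (IL1B, IL6, TNF, NFKBIA) and an interferon set (IFIT1, ISG15, MX1, RSAD2), calculate 100 × genes induced at least twofold ÷ genes in the set.

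Evidence is limited and laboratories disagree, so check by titrating each oligonucleotide in blood and PBMCs from the same donors.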